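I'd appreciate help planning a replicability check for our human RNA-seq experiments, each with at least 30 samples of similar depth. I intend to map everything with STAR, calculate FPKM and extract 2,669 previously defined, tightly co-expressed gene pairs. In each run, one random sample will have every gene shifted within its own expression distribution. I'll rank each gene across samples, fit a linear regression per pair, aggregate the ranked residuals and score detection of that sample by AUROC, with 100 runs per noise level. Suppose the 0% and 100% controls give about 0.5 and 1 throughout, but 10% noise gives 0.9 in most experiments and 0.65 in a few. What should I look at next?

The controls show that the scoring works at its extremes, but say little about sensitivity in between. A 10% shift is detected when it stands out against the scatter already present around each pair's regression. An AUROC of 0.65 therefore suggests looser pairs, or several already discordant samples that outrank the perturbed one. A single bad sample among 30 could cost only about 0.03, far short of the 0.25 gap.

Loose pairs need not mean poor sequencing. Rank correlation depends on biological spread relative to measurement error, so a homogeneous cell line experiment can score below a mixed tissue collection with identical technical precision. Pairs barely expressed in a given tissue have a similar effect. Either could account for the whole gap.

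Normalization could also contribute, because a few abundant transcripts can move all other FPKM values together and tighten pairs artificially. To explain this difference, that shared factor would have to supply much of the between-sample variance, in which case random pairs would also correlate strongly. With a common pipeline and pairs selected for tight co-expression, it is the less likely explanation.

The next thing to examine is the unperturbed Spearman correlation of the 2,669 pairs in each experiment, alongside expression-matched random pairs. The 0.65 experiments will most likely show weaker co-expression, meaning less replicable signal relative to noise. Counts, expression spread and per-sample residuals will then distinguish unexpressed pairs, homogeneous samples and a poor batch. Renormalizing is worthwhile only if the random pairs are also substantially correlated.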